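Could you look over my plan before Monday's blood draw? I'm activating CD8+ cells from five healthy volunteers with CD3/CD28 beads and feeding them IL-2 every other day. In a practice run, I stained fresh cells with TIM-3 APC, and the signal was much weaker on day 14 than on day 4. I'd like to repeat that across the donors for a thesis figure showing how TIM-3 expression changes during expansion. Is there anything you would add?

A figure made that way could claim that TIM-3 expression falls when the cells are actually accumulating it. By two weeks, much of the protein may sit inside, where your stain cannot go. Extra donors would only repeat the omission.

The essential addition is a total-protein tube beside every surface tube. After fixable viability and CD8 staining, split each sample and give both halves saturating TIM-3 APC for 30 minutes on ice. Wash, fix for 15 minutes in 2% paraformaldehyde, wash again, and try five minutes in 0.1% Triton. Block with serum, then incubate one half with the same antibody and the other with buffer for 30 minutes. Wash twice and acquire.

Before Monday, check that your staining survives this treatment, and titrate the second incubation against unstimulated Jurkat cells. Include fluorescence-minus-one tubes too, though they cannot reveal nonspecific sticking.

Plot each volunteer's day 14/day 4 ratio of background-subtracted medians in separate surface and total panels. This assay isn't well established, so bank lysates on both days and verify the totals by immunoblot.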